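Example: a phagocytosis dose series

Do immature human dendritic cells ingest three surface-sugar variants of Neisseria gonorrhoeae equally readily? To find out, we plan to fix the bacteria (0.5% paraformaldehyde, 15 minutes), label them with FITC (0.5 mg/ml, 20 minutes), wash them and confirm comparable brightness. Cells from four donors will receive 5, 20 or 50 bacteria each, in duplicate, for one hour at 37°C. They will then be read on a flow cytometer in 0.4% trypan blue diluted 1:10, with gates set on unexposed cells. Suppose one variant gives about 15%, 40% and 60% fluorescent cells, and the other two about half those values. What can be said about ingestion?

The variants are not ingested equally readily. Under these conditions, about twice as many dendritic cells take up the first variant as take up either of the others.

The preparations are comparably bright, the response rises with dose, and the difference persists across a tenfold range. Trypan blue quenches FITC on external bacteria but is excluded from living cells, so the remaining fluorescence mainly reports ingestion.

Could incomplete quenching make attachment look like uptake? External bacteria would have to remain bright enough to account for an extra 20% of all cells at the middle dose. The final dye concentration is 0.04%, or 0.4 mg/ml, which is within the usual quenching range, and it stays present during reading. Faint residual signal might add up on heavily coated cells, but the same twofold difference appears at only five bacteria per cell, where few cells should be heavily coated. Residual fluorescence could nudge the percentages upwards, but is unlikely to explain the gap, so the first variant ranks highest for ingestion.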